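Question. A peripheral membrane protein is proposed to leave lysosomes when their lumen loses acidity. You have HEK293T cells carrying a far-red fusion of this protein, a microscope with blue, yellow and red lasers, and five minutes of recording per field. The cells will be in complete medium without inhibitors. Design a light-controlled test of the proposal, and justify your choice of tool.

Model answer. The experiment disturbs a gradient that the cell is actively maintaining. In such a system, the outcome is the sum of what the tool does and how the existing machinery responds. Opening an exit for protons need not lower their concentration, because the same opening may release other cations, reduce the voltage against which a pump works, and let it run faster.

Here the machinery is V-ATPase, and the obvious exit is the proton-conducting channel ChR2. Faster pumping is only a proposed explanation, but the direction in these cells is known: activating lysosomal ChR2 lowers the pH over roughly 70–150 seconds. If the protein stayed on the membrane, we might reject a correct proposal without ever having tested it.

Proton permeability is therefore the wrong basis for the choice. ChR2 gives the expected rise only after V-ATPase is blocked with bafilomycin, which this design excludes. I would express mCherry-tagged lysosomal NpHR3.0, a chloride pump that raises the pH without inhibitors, together with lysosomal pHluorin. I would stimulate at 594 nm, read pHluorin with dim 488 nm light, and divide its background-subtracted signal by the prestimulation value. Identically lit cells lacking the opsin should stay flat. I would score release of the protein only after confirming that pHluorin brightens over one to three minutes.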